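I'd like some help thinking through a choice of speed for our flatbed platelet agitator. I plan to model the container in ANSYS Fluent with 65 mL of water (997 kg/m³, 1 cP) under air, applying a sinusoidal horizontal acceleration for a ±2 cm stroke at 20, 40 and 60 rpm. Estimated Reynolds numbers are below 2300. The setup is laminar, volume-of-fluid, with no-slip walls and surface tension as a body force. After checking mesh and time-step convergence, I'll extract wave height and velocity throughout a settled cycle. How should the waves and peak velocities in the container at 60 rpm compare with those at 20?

We can start with the forcing. With a 2 cm amplitude, peak container speed rises from about 4.2 cm/s at 20 rpm to 12.6 cm/s at 60. Peak acceleration goes as frequency squared, so it rises ninefold, from about 0.009 g to 0.08 g. If the surface simply followed the effective gravity, it would tilt about half a degree at the low speed and 4.6 degrees at the high one.

Next we should ask where the sloshing resonance lies. We don't have the dimensions, but for illustration, 65 mL on a 12 × 10 cm base is about 5 mm deep and resonates near 60 rpm. A smaller base raises that frequency, and a larger one lowers it. This can change the size of the increase considerably. To reverse the order, though, we would need resonance near 20 rpm, which takes a very long, thin layer, unlikely in a container suited to this volume.

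Could laminar flow and a perfect sinusoid mislead us? The oscillating boundary layer is roughly 0.6–1 mm thick, and its Reynolds number is around a hundred at most, below the several hundred needed for transition. Steep waves might cause local mixing and trim the peaks, while a real drive adds modest harmonics. Neither is likely to cancel a ninefold difference in forcing, and the convergence checks and settled cycle cover the main numerical concerns.

We should therefore expect clearly taller waves and higher peak velocities at 60 rpm. At 20 rpm, the surface should stay nearly flat and the liquid should mostly travel with the container. At 60 rpm, we should see pronounced sloshing, with waves roughly ten times taller, or more near resonance, and peak velocities relative to the container rising by well over threefold. The planned model is suitable for putting numbers on that comparison.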